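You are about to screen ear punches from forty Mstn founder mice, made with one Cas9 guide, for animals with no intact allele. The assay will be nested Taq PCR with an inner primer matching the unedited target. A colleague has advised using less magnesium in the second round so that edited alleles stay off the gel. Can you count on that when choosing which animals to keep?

Yes, for most indels near the cut, once you have set the concentration for your primers. At mouse loci, 0.8–1.0 mM MgCl₂ suppresses these even over 40–45 cycles, whereas 1.5 mM can let them amplify and cost you true biallelic founders. Hotter annealing can also do the job. Results are not the same in every lab, so try both.

1. Amplify 400–500 bp around the cut at standard magnesium and confirm the product. Otherwise, a later blank could just mean missing template.

2. Place a 20-base inner primer along the protospacer, ending just before the PAM or on its first base. This puts its 3′ end near the likely edits. A one-base indel ten bases away can still read as wild type.

3. Prepare first-round products from wild type, a sequenced mutant with a one-base indel near the cut, and a 1% wild-type mixture. These show that the reaction works, rejects mutants and detects scarce intact copies.

4. Run the controls across an annealing gradient in ordinary master mix, including Tm +4 °C, to learn whether heat alone is enough.

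5. In parallel, supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. The steps are small because even pure wild type can vanish at 0.75 mM. Per 25 µl, use 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product. Run 40–45 cycles, annealing near or above the Tm. Hold dNTPs fixed, since they bind magnesium.

6. Choose a condition that repeatedly gives no mutant band and a visible 1% band. If there is none, move the primer or genotype by sequencing.

7. Screen the founders with all three controls to catch any drift. Keep and sequence the band-negative animals, and, because in-frame indels may preserve function, take forward those carrying only frameshifts.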